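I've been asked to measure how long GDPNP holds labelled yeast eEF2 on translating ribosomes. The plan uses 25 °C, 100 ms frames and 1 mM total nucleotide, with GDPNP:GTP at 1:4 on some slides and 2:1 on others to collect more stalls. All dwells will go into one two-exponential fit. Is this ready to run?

Pooling assumes that the mixture decides how many stalls begin and has no say in when they end. Yet the normal substrate is still there throughout each stall. If a bound blocker can slip out while the enzyme stays put, substrate can replace it and finish the cycle, whereas another blocker renews the wait.

That probably happens in ribosome-bound bacterial EF-G, whose long events become several times longer, as well as more common, across a wide rise in GDPNP:GTP. For eEF2 it's only a suspicion. If it holds, my 2:1 slides will give longer stalls than my 1:4 slides, and the pooled lifetime will describe neither.

So I'll change the plan. I'll run 1:9, 1:2 and 3:1, all at 1 mM total, plus GTP alone, with movies of several minutes and a correction for bleaching. Each ratio gets its own maximum-likelihood fit, with both slow fraction and slow lifetime free. If only the fraction climbs, eEF2 plausibly leaves with analog still bound, and one lifetime will do. If the lifetime climbs too, exchange is supported, and I'll quote each value with its ratio.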